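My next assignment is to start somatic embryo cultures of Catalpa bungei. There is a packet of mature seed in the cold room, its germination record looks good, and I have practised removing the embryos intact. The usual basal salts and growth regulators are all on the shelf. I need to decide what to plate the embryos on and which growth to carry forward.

My instinct is 2,4-D with barely any cytokinin, but on this material that is likely to leave me with brown, dying callus. A better start is MS plus 1.5–2.0 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid, with the lower dose limiting browning. About half the explants should make green callus. I mustn't throw out those compact green lumps, since they can turn embryogenic after a passage on DKW and then back onto MS, with cytokinin dominant throughout. The evidence is narrow, so I'll verify that my own callus really makes embryos.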